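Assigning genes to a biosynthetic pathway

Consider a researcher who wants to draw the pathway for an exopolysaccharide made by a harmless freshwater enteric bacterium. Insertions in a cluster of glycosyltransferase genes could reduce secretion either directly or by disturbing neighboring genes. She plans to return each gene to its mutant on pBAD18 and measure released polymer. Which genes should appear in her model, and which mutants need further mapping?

The model will be only as reliable as the individual rescue calls, and calls based solely on induced cultures can omit a true participant. The precedent is a single gene, EAMY_2231 of Erwinia amylovora. In fixed-time samples from minimal medium, it restores secretion without arabinose but leaves roughly mutant output with it. The reason for the fall remains unresolved, and other genes must be tested individually.

Each complemented mutant is therefore grown without glucose, at both zero and 0.2% (w/v) arabinose. The corresponding mutant with empty vector supplies the negative control. Both conditions are retained for every trait, since some traits recover only on induction.

Poor induced rescue prompts a further comparison of wild type carrying the gene or empty vector, again under both conditions. If the induced gene reduces growth or polymer per cell density relative to induced vector, its failure to rescue is no ground for exclusion.

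Genes that rescue in neither condition stay unassigned while intermediate doses or native promoters are tried, ahead of further mapping. Every gene that reproducibly rescues in either condition goes into the model.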